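To choose dilutions for counting bacteria around a colony in soft agar, microbiologists estimate density from cloudiness, as in broth. Yet clear agar near swimming *Bradyrhizobium* can hold a hundred times the predicted number, possibly in part because hazy agar conceals cells. A conversion learned in one material imports that material's behaviour.

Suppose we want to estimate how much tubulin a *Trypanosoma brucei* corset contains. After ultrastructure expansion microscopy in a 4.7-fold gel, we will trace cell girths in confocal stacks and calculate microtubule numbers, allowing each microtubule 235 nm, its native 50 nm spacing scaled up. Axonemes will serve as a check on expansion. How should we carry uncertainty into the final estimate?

This conversion also crosses materials, and so will make its target resemble its source: the gel is the broth, and the corset is the agar. Too small a spacing inflates the count, here by nearly 30%, a bias that error bars from repeated tracing won't capture.

Corset microtubules actually sit about 300 nm apart, an apparent sixfold expansion, even when axonemes and cell length match the gel. Composition probably explains the difference. Measure the period in about ten flat patches, searching their Fourier transforms from 190 to 470 nm before narrowing the window. Divide girth by that measured period, and propagate the uncertainty in both.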